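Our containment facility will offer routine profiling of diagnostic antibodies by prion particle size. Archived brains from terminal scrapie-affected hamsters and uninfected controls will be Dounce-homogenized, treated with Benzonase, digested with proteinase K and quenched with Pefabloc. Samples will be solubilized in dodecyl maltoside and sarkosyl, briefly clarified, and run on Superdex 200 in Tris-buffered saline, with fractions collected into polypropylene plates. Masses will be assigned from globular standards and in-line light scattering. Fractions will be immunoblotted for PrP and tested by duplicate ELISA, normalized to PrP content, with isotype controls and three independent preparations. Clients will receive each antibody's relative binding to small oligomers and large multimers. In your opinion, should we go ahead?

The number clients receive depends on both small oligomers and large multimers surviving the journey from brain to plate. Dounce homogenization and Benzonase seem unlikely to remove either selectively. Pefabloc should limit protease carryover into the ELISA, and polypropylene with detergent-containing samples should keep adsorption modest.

The column is different, because it offers a huge surface and its buffer contains no detergent. Does late elution there have to mean small size? It does only if particles do not stick. Hydrophobic prion multimers could lose detergent, adsorb, and perhaps be released as the sample's slower micelles pass. They would then emerge where the standards indicate small oligomers. Light scattering could falsely agree, since micelles may vastly outnumber prion particles, and denaturing immunoblots cannot show assembly size. Clients might receive a comparison of large particles with large particles, reproduced in all three preparations.

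I would hold the launch. Prion size estimates differ among labs and preparations, so check yours by running the load and the early and late fractions on velocity gradients beside size standards. Label a fraction as small oligomers only if its PrP stays near the top.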